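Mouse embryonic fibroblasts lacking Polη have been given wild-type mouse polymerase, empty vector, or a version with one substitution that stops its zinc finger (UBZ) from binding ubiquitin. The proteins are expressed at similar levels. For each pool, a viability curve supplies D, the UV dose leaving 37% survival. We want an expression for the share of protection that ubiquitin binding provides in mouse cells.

Full rescue is R = D(wild type) − D(vector), so any construct loses the fraction L = [D(wild type) − D(construct)]/R.

Treat losses as roughly additive. Then L(point mutant) = U + X, where U reflects lost binding and X is additional harm from the mutated domain. One measurement cannot determine both. Nor can X be assumed small: human UBZ point mutants can accumulate poorly on chromatin and rescue much worse than nuclear-targeted residues 1–511.

Deleting the domain eliminates X. Design the corresponding nuclear-targeted mouse truncation by alignment, and verify folding and polymerase activity. It also loses the terminal PCNA-binding box, costing P, which a full-length PIP2 mutant measures. Hence:

U ≈ L(truncation) − L(PIP2 mutant).

This remains approximate because other partner-binding and regulatory sites disappear too. Redundant PCNA-binding boxes can shrink the apparent U, so repeat the comparison with all remaining boxes mutated.

Whether X matters in mouse needs testing. Blot nuclease-released chromatin for every construct, with and without UV. If the point mutant is depleted and loses more rescue, use the truncation-based estimate.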